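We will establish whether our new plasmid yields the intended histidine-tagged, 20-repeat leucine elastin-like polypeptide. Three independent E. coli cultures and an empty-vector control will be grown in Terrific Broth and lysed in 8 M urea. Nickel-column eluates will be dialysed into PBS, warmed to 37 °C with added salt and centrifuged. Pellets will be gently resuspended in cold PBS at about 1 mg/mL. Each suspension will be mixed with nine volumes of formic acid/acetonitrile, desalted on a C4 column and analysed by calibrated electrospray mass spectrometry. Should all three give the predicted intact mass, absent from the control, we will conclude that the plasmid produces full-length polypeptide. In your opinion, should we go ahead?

Your conclusion rests on intact mass, which is a much more specific readout than nickel binding or a warm pellet. Host proteins can survive both purification steps, but they are unlikely to match the predicted mass and should also appear in the empty-vector control. Losing even one repeat would remove roughly 420 Da, assuming VPGLG units, which calibrated electrospray would easily resolve.

The main material-specific concern is solubility. Leucine makes this polypeptide hydrophobic, with a low transition temperature, so the pellet may not dissolve fully in cold PBS. That would matter if you clarified the suspension and analysed only the supernatant. You are instead taking the suspension itself into nine volumes of formic acid/acetonitrile, which should dissolve the aggregates and carry them into the analysis. The resulting concentration, roughly 0.1 mg/mL, is ample, and C4 desalting removes the salts that would suppress ionisation. Too much acetonitrile at loading could reduce retention, but that would cost signal without creating a false match. Although the repeats lack basic residues, the histidine tag and amino terminus provide sites for charging.

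Chemical modification could also move the peak. Urea can add 43 Da by carbamylation, formic acid can add 28 Da by formylation, and the cells may remove the initial methionine, subtracting 131 Da. These shifts are recognisable, and none would plausibly make a truncated chain look complete. Purification may select against shorter products, but that would only undermine a claim of homogeneity or yield, which you are not making.

Yes, I would go ahead as planned. The predicted mass in all three cultures, absent from the control, would make me very confident that the plasmid produces full-length polypeptide, with little risk of a false positive.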